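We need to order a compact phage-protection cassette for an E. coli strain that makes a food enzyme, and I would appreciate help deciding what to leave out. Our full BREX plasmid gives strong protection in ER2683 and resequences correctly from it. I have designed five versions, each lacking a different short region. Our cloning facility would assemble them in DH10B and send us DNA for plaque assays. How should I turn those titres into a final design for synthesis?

Change the facility's instructions before collecting any titres. Send them plasmid-free ER2683 and ask them to transform the assembly reactions directly into it, or have them send you the reactions.

BREX assemblies recovered in DH10B can all carry unintended inactivating mutations, plausibly because that host selects against a working system. Your best shortened designs, the ones that remain active, could therefore arrive broken, and you would keep regions you never needed.

Request a full-length rebuild as well, with complete plasmid sequences from several colonies per design. Store the correct ones in ER2683. If unrelated defects keep appearing, including in the rebuild, revisit the host before paying for more screening.

Next, measure at least three biological replicates alongside full-length, empty-vector and relevant gene-deletion controls. Divide the empty-vector titre by each design's titre. Regions whose removal preserves that ratio are candidates for omission, and you should test their combined removal before ordering.

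Little is known about which strains tolerate which systems, so also confirm that the operon stays intact and protective in your production strain.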